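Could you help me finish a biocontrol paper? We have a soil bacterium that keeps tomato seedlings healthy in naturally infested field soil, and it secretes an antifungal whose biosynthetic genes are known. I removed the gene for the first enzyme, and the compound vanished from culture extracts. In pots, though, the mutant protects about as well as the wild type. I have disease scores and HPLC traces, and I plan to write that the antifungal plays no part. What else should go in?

You need a mutant blocked late in the pathway. Your present strain still has the enzymes that finish the antifungal. In a flask they have nothing to work on, but roots, other microbes or organic matter could hand them an intermediate. The compound could then explain the protection however often you repeated your result. A global activator mutant would not settle it either, since later steps can stay active.

First, list the pathway's intermediates and flag those stable enough to persist outside a cell and be taken up.

Second, make an in-frame deletion beyond all of them, starting from the same wild type. Test wild type, early mutant and late mutant side by side in your field soil. Put most of your effort here, and leave the soil unsterilized so that possible suppliers remain.

Third, culture each strain with and without the intermediate, at a dose that does not itself inhibit growth. Run solvent and intermediate-only controls, and measure both antifungal activity and the HPLC product peak. If you cannot identify the intermediate, begin with wild-type culture extract diluted until it is inactive alone.

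Fourth, combine the results. Suppose only the late mutant protects less, and feeding restores production in the early mutant but not the late one. Your early mutant is then probably finishing the compound from an outside supply. Reduced protection by both mutants would point to internal synthesis. Full protection by both would mean the compound is probably dispensable in this soil.

Finally, complement the late deletion, check that the strains colonize equally, and look for intermediate and product in the pots. If you test a neighbor as the supplier, choose one that cannot make the finished antifungal.

Support for this effect in soil is limited and inferred from mutants, so it may not apply to your organism. If you submit now, say that the first gene is dispensable and leave the compound's contribution open.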